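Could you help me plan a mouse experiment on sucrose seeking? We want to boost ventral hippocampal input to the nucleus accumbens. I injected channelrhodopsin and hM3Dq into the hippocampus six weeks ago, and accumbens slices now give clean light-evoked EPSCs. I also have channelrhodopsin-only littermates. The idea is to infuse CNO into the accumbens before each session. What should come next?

First find out which way CNO moves transmission, because hM3Dq on terminals can suppress it, perhaps by a third. Evidence is thin and varies between labs, so test your own synapse.

In slices without hippocampal cell bodies, evoke EPSCs of about 100 pA. Record five stable minutes, add 10 μM CNO, and average the final five minutes. Calculate 100 × (CNO − baseline)/baseline and apply a two-sided test. Your channelrhodopsin-only littermates should show no change. Treat the infusions as activation only if EPSCs grow. Otherwise, validate optogenetic terminal stimulation as a replacement.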